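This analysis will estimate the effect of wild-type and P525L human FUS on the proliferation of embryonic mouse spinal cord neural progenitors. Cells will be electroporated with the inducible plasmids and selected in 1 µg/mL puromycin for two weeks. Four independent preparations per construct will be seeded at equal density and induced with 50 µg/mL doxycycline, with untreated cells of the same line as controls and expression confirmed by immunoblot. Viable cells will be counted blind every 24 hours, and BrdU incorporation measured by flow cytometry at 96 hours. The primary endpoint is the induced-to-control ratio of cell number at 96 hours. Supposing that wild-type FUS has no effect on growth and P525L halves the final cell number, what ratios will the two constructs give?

My first pass is that the ratios would be 1.0 and 0.5, but that assumes that adding doxycycline does nothing except switch on FUS. Only the induced cultures receive it, so any effect of the drug goes straight into the ratio.

How large could that be? Inducible systems usually need about 0.1 to 1 µg/mL, and 50 µg/mL is roughly 100 µM. Doxycycline inhibits mitochondrial ribosomes, with effects on respiration appearing at a few µg/mL and slower proliferation common at tens of µg/mL. Four days allows dividing progenitors to dilute their existing respiratory complexes, and although they rely considerably on glycolysis, I would not expect that to protect them fully. Losing just one doubling over 96 hours would halve the count, matching the whole supposed mutant effect. At this dose, a loss of that order is plausible.

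Would the other measurements expose it? The immunoblot would confirm expression, and BrdU would probably fall too, apparently supporting a FUS effect. Neither separates the drug from the protein. If I call the fraction of cells remaining with doxycycline alone d, the ratios become d and 0.5d. Dividing mutant by wild type recovers 0.5 only if the effects are independent, and mitochondrial stress could make P525L more harmful.

I therefore expect wild type to come out clearly below 1, falsely suggesting that it inhibits growth, and P525L at about half that value or lower. As a rough illustration, a drug effect of one lost doubling gives 0.5 and 0.25, though the actual value needs measuring. I would titrate doxycycline to the lowest dose giving adequate, matched expression, probably 0.1 to 1 µg/mL, and normalise to an identically selected empty-vector line with and without the drug. Once that control stays near 1, I would expect 1.0 and 0.5.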